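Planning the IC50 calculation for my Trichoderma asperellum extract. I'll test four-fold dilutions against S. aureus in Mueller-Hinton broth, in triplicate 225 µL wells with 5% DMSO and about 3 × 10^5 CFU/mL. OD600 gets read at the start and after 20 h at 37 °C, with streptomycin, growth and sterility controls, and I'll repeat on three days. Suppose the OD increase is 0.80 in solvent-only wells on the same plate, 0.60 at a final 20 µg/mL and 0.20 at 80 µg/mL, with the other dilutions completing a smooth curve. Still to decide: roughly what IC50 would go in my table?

Inhibition is measured against the solvent-only increase of 0.80. At 20 µg/mL it is 1 − 0.60/0.80, or 25%, and at 80 µg/mL it is 1 − 0.20/0.80, or 75%. Half-maximal growth corresponds to an increase of 0.40, which these two doses bracket.

The 5% DMSO may slow growth a little, but the reference wells contain it too and grow well, so it is already accounted for. Subtracting the starting OD removes any constant colour from the extract. The concentrations are final well values and need no further dilution correction.

Dose-response curves are approximately symmetrical on a logarithmic concentration axis, so I should interpolate on that scale. Since 50% is halfway between 25% and 75%, the estimate is the geometric mean of the doses, √(20 × 80) = 40 µg/mL. Interpolating on a linear axis would give 50 µg/mL, a little too high. Four-fold spacing limits the precision, but with a point on each side of the midpoint and a smooth curve overall, the estimate is well supported.

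For the final entry I will fit the full series separately for each day and give the spread across the three days, treating triplicate wells as technical replicates. The table should show an IC50 of roughly 40 µg/mL of crude extract against S. aureus at 20 h.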